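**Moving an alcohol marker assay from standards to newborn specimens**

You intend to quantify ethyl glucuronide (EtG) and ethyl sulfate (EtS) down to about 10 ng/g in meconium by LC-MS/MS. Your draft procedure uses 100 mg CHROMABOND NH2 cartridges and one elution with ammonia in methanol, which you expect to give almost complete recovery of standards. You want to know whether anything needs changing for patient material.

The signal in a meconium run comes from the analytes plus whatever leaves the cartridge with them. Methanolic ammonia lets large interferences through, which pure standards cannot reveal. Replace it with this sequence, using fresh solutions.

1. Extract the methanolic homogenate, containing deuterated standards, with hexane. Mix the remainder with acetonitrile and centrifuge.
2. Load the hexane layer on a hexane-conditioned cartridge and elute with dichloromethane. Recondition with methanol, then 1% aqueous formic acid.
3. Load the polar supernatant, rinse with methanol, and dry.
4. Recover EtS with 1 mL of 5:95 ammonium hydroxide (25%)/acetonitrile, which in bench experience leaves EtG and contaminants behind.
5. Flush contaminants to waste with 1 mL of 1% formic acid in methanol, then 1 mL methanol. Dry for 3 minutes.
6. Recover EtG in a new vial with 1 mL of 3% formic acid in methanol.
7. Evaporate the eluates individually under nitrogen at 50 °C, then unite them in 100 µL of 0.1% aqueous formic acid.

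Matrix effects above 20% remain possible, so quantify patient specimens against meconium-based calibrators.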